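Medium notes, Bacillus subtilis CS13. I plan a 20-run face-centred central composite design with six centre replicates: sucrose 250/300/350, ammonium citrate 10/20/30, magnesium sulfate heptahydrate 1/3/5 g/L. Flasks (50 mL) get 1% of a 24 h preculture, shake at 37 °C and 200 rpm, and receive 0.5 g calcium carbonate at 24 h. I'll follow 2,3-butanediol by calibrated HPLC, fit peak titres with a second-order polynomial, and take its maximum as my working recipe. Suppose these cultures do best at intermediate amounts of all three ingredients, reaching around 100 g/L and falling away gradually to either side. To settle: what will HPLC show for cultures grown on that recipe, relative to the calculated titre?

If my recipe missed its calculated titre despite tight centre replicates and good calibration, where would I look? My first suspect would be the polynomial, since three levels per factor cannot reveal a narrow ridge or a cliff. But these cultures peak inside the ranges and decline gradually, which is the shape a quadratic handles well. Its maximum should lie near conditions I have measured, so a small error in position will cost little product. Picking the highest point of a noisy fit adds some optimism, probably no more than a few g/L.

My second suspect would be something shared by every flask. Evaporation concentrates the broth, and viscosity or limited aeration shifts the balance between butanediol and acetoin. These effects could matter in a fermenter, but they are already built into the fitted titres and will recur in identical flasks. Timing is similar: butanediol can be reoxidized to acetoin once sugar runs out, but I am following the time course and comparing peak with peak.

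The titre is also chemically reasonable. About 300 g/L sucrose could yield at most roughly 158 g/L butanediol, so 100 g/L is around 63% of the theoretical limit.

I therefore expect HPLC to show a peak close to the calculated titre, around 100 g/L and, as a rough estimate, within 5%, perhaps slightly below the prediction. I'll confirm it with the same flasks, inoculum, shaking and carbonate addition, expecting only a small gain over the centre recipe.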